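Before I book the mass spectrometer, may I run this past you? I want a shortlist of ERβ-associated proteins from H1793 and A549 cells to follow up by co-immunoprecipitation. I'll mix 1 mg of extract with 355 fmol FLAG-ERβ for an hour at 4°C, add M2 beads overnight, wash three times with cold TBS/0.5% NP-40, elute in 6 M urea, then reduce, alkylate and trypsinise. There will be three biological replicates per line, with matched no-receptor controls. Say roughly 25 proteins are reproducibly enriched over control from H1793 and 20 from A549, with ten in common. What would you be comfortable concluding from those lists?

Let me think about what reaches the instrument. Could urea leave much of the FLAG-ERβ on the beads? Some may stay, but 6 M urea disrupts most protein contacts, so partners should come off even where the tag remains bound. Poor recovery would also shorten your lists rather than create reproducible enrichment, so I wouldn't change the elution.

The matched controls account for proteins that stick to the beads or M2 antibody, and three biological replicates guard against one-off hits. Since you're adding receptor to extract, enrichment shows that a protein can associate with it there, either directly or through a larger complex. As for the differences between lines, a protein can miss one list simply through lower abundance or falling just short of your cutoff.

I'd be comfortable concluding that you have about 35 candidate ERβ-associated proteins: ten shared, fifteen detected as enriched only in H1793 and ten only in A549, without calling those last groups line-specific. Book the instrument, and start your co-immunoprecipitations with the most strongly enriched of the shared ten.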